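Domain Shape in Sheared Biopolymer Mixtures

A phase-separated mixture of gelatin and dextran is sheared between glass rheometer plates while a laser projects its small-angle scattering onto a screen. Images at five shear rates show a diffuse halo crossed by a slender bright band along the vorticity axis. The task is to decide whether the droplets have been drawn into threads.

Threads scatter this way, but the fixture and optics can imitate them, and crossed polarizers offer no guarantee. Before interpreting the band, image the empty plates at unchanged optical settings, turning the lower plate to several positions. Each position exposes different glass, so one clean image is insufficient. Where the band appears without sample, clean and remeasure, then exclude any sectors still affected from all azimuthal profiles. Threads become a reasonable reading when every blank lacks the band and it responds reproducibly to shear after cleaning and reloading.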